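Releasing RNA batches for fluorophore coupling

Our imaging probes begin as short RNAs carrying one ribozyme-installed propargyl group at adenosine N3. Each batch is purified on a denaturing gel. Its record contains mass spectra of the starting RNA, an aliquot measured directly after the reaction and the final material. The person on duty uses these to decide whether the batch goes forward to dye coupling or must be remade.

1. Set the final target at starting mass plus 28.03 Da. The adduct opens to a formamide (+56.03 Da) and deformylates during gel purification, so demanding the simple propargyl increment would reject good batches.

2. Check for +38.02 Da in the crude spectrum. The subsequent 10 Da loss supports aminoimidazole formation over dimethylation or formylation.

3. Click a portion with biotin azide and copper catalyst, because the converted nucleoside should remain reactive. Release batches showing both the expected masses and a gel shift.

4. Resolve doubtful batches by nucleoside digestion and positive-mode LC-MS, extracting m/z 296.13 (deformylated), 324.13 (formamide) and 306.12 (intact). Absorbance at 260 nm is unreliable, since the product apparently absorbs weakly and can co-elute with guanosine.

5. Allow all three corresponding forms in N3-methyl or N3-allyl controls, because their conversion is only partial.

6. Recheck all three masses after any workup change, since neither the conversion rate nor the step responsible has been established.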